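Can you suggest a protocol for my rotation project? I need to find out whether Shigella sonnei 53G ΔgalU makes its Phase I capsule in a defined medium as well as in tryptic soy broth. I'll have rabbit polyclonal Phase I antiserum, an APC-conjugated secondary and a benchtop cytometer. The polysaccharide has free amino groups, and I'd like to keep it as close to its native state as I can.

Fix the cells overnight in 0.5% formalin before you wash or stain them. Leaving an amino-bearing antigen untouched sounds safer, but live cells of this deep-rough strain stain far more faintly, and with poor consistency. You could mistake that scatter for an effect of the medium. Fixed cells bind your antiserum strongly without losing specificity.

1. Grow the strain to OD600 0.5 in each medium, alongside a polymer-negative strain such as Phase II S. sonnei.
2. Collect the cells and dilute them straight to 2 × 10^7 CFU/mL in PBS containing 0.5% formalin.
3. Keep them agitating overnight at room temperature.
4. Wash, then split each sample three ways. One portion gets Phase I antiserum at 1:5000, one gets an unrelated antiserum, and one gets buffer. Incubate for an hour at 4°C.
5. Wash with 1% BSA in PBS and give every portion the APC secondary for an hour on ice.
6. Wash again and post-fix with 4% formalin in PBS for 20 minutes on ice. This step cannot substitute for the overnight one.
7. Run all tubes at the same settings, and subtract each secondary-only mean from the matching stained mean.

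Both the polymer-negative strain and the unrelated serum should stay near background.

Why fixation helps is unsettled. It may hold loose capsule on the cell, or it may give antibody access to polymer in the periplasm. Before you describe the extra signal as surface capsule, stain fixed cells with an antibody against a periplasmic protein. They should be negative, with deliberately permeabilized cells positive.

If you happen to run a live tube and find it dim, don't conclude that the medium has switched capsule off. Allow two days for each experiment and compare the media using cells that went into formalin first.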